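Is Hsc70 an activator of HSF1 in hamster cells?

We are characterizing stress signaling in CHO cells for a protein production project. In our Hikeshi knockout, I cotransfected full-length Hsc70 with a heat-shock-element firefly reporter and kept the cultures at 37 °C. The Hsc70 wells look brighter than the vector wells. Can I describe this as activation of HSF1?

Readings like these arise from two things: how quickly cells make luciferase and how long each molecule keeps working. HSF1 controls the first from the nucleus. Hsc70 can influence the second in the cytoplasm, where the fragile enzyme lives. Your knockout lacks the carrier that imports Hsc70, and overexpression does not replace it, so the effect on the enzyme may decide which way your signal moves.

Repeat the dose series using Hsc70 with a classical nuclear localization signal. Keep your present construct and an export-tagged one for comparison, and confirm their locations by microscopy. If Hsc70 represses HSF1, the nuclear version should lower both the light and endogenous transcripts such as Dnajb1 and Hsph1.

To explain your bright wells, express firefly constitutively with and without Hsc70. Divide the light after two hours in 25 μg/ml cycloheximide by the untreated value. If Hsc70 raises that fraction while target transcripts stay flat, suspect a longer-lived enzyme. Consider activation if the transcripts rise too. Do run this check, since stabilization remains a hypothesis and hamster cells may differ from human ones.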